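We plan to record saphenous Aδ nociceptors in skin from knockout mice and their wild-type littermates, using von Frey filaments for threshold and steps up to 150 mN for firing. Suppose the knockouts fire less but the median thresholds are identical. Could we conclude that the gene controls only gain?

Best answer: Many would query genetic background, but littermate controls cover that.

My concern is that "only" compares two measurements of unequal resolution. A change affecting both can register on the fine one and vanish between the divisions of the coarse one. Here each threshold is rounded up to the next filament, often about double the last, so knockout fibers could need considerably more force and still share the control median. You might credit gain with spikes lost to a higher threshold.

Matching medians would not establish that threshold is spared. You could report reduced firing, with any threshold effect unresolved. To go further, apply a feedback-controlled ramp, initially 0 to 100 mN in 10 seconds, and read the force at the first spike. Indirect evidence suggests that this catches shifts that filaments miss. Give the threshold ratio with its confidence interval, then replot step firing against force minus each fiber's threshold. Converging curves would point to threshold, and a remaining slope difference to gain.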